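On a quick reading, I would have called a viability stain on formalin-fixed coral algae meaningless, since every cell is dead. Yet those alive at fixation reportedly still shut out trypan blue, while those already dead turn blue. The reason is unknown.

I would also have expected the detergent Empigen to separate RNA from any protein holding it indirectly. But the exon junction complex locks around spliced RNA, and even an indirectly attached subunit still retrieves it. Each assay depends on one small structure that is tougher than the whole.

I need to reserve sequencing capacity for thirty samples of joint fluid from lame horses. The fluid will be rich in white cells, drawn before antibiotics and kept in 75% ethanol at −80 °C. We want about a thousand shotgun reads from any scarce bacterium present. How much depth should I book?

That depends on whether I can remove horse DNA first, by lysing host cells and adding nuclease. Ethanol corresponds to the formalin or detergent, and the bacterial envelope would have to exclude the enzyme as the algae exclude dye. If I dismiss that possibility, I may book far too much sequencing or abandon the project as unaffordable.

In milk, identical storage does not rule out depletion: HostZERO still allows Brucella detection at roughly 20–30 cells/mL. With no known mechanism, and a different fluid and organisms, I can only suspect that it carries over.

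So the booking waits for a depletion pilot. I'll spike fluid with a likely target before preservation, then pellet it, remove the ethanol, resuspend in 200 µL of PBS and deplete before bead beating. Undepleted halves, unspiked fluid and kit blanks will run alongside, the last because reagent DNA can inflate Pseudomonadaceae. If the target's share rises clearly above background, I'll divide 1,000 by its reads per million and book that many million reads per sample.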